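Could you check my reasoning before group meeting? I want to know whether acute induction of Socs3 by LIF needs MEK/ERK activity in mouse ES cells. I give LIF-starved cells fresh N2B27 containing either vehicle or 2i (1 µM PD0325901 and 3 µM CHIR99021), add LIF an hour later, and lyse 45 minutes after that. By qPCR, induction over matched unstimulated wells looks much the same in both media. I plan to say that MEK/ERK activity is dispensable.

Your reading is reasonable. The trouble with 2i comes in longer assays, because CHIR99021 brings phosphorylated ERK (pERK) back from about 8 hours after feeding. Slow responses such as Nanog autorepression therefore need testing with PD0325901 alone in serum/LIF. You lyse under two hours after feeding, well inside the roughly four hours when pERK is undetectable.

Keep your design, compare stimulated-to-unstimulated ratios across biological replicates, and present the conclusion for this acute response. Labs differ on how ERK behaves in 2i, so include the routine pERK and total ERK blot at harvest.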